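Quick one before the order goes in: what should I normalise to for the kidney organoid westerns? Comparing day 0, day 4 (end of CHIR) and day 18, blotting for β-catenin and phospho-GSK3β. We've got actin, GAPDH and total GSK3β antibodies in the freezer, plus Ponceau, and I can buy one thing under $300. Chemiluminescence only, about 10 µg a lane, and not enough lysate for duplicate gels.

Normalise β-catenin, phospho-GSK3β and total GSK3β each to whole-lane Ponceau on the same membrane. Actin and GAPDH can both shift during differentiation, and prolonged CHIR can lower total GSK3β, which could raise your day 4 phospho/total ratio without any gain in phosphorylated protein. I'd spend the money on a more sensitive reversible total protein stain, such as Pierce's, since Ponceau can be faint at 10 µg. If yours is already clear, buy stripping buffer instead.

- Image the stain before blocking, then cut at about 65 kDa to probe β-catenin (92 kDa) and GSK3β (46 kDa) separately.
- Probe phospho first in BSA, strip, confirm it's blank with secondary and ECL, then probe total.
- Check whether total GSK3β changes across your stages, and report any phospho/total ratio beside both components.

If your phospho antibody targets Ser9, an unchanged day 4 signal doesn't mean CHIR failed, because CHIR acts at the ATP site.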